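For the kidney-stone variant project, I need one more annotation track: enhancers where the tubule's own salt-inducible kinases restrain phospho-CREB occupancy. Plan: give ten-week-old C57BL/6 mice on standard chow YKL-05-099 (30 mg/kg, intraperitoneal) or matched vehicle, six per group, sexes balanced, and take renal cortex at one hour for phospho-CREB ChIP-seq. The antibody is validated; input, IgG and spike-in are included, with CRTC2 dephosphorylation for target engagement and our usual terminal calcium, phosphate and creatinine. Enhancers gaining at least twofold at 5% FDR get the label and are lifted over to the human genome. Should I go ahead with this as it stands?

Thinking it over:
The label says the tubule's own kinases are responsible, so I need to consider what else could produce the same peaks. Cortex contains vessels, glomeruli and immune cells, but tubular nuclei supply most of its chromatin, which is adequate for an annotation track. Liftover will lose some enhancers, though that mainly costs coverage, and I wouldn't treat an unlabelled variant as excluded.

Is phospho-CREB a reasonable readout when these kinases act on CRTC coactivators? Released CRTC2 can enter the nucleus and stabilise CREB on DNA, so occupancy can rise without any new CREB phosphorylation. One hour suits that mechanism and leaves little time for secondary transcriptional cascades. A twofold cutoff may miss modest sites, which I can accept.

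The harder issue is that an intraperitoneal dose also reaches bone, parathyroid and the vasculature, and YKL-05-099 inhibits other kinases too. Anything those tissues release arrives at the kidney well within the hour. Parathyroid hormone matters most, because it acts on cortical tubules within minutes, driving PKA to phosphorylate CREB directly and to switch off the same salt-inducible kinases. If dosing raises it, I could get both enhancer gains and CRTC2 dephosphorylation through the hormone, and my engagement check would look perfect. Vehicle, IgG and spike-in cannot separate those routes. Nor would normal terminal calcium and phosphate, since a hormone surge can be what keeps calcium normal. I don't know that the drug causes such a surge, and results on that differ between labs, but the resulting errors would cluster around mineral-handling genes, exactly where I would be most tempted to believe a stone variant.

I'll go ahead with the same animals and two precautions. I'll measure intact parathyroid hormone in the terminal blood before sequencing, holding the libraries if it is clearly raised. I'll also name the track cortical enhancers responsive to systemic SIK inhibitor, since one flat hormone reading cannot establish a tubular origin. I'm confident the design supports that description, and much less sure it could support my original one.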